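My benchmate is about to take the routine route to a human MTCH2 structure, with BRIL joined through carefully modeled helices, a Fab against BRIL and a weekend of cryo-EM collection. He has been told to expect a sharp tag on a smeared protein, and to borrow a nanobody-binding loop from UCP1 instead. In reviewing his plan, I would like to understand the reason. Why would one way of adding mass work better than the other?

Probably because BRIL wobbles relative to MTCH2, so aligning on it smears the target, while the nanobody holds tighter. The graft and binder could alternatively steady MTCH2 itself, and processing may contribute. The outcome is clear, though. A designed BRIL fusion leaves MTCH2 too blurred to model, and the grafted complex gives buildable maps near 3–4 Å. He should substitute UCP1 residues 198–218 for MTCH2 residues 203–222, add L199V, A200Y and T226A, and spend his weekend imaging that chimera with NabFab-adapted pMb65 nanobody, NabFab and an anti-Fab nanobody.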